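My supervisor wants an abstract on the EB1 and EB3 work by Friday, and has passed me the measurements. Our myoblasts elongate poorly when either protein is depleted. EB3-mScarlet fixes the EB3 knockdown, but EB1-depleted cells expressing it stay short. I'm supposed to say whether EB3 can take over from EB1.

I can't answer that yet. With mScarlet attached, EB3 might be good enough for its own role and too weak for EB1's, so the self-rescue doesn't settle it.

I need knockdown-resistant, untagged EB3 in both knockdowns, beside untagged EB1, the fusion, empty vector and undepleted cells, with expression checked by blot. Cross-rescue would mean substitution at that dose. I'll argue for specificity only if well-expressed, untagged EB3 rescues itself but fails where EB1 works.

Friday's wording will be, "Tagged EB3 did not replace EB1, and native EB3 awaits testing."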